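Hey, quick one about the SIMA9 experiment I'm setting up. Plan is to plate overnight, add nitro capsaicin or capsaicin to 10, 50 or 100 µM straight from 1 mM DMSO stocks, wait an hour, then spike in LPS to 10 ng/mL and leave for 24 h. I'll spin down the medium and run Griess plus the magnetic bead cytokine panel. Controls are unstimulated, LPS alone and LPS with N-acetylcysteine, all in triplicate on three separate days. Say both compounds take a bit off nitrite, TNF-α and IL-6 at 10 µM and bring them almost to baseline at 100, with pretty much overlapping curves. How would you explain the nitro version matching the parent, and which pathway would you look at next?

Start with what goes into each well. From a 1 mM stock, 10, 50 and 100 µM require 1%, 5% and 10% DMSO by volume. The top dose is about 1.4 M solvent, against the 0.1 to 0.5% usually considered comfortable for cells. Both compounds bring identical amounts, and none of your controls contains matching DMSO.

That is enough to produce your whole pattern. Around 1%, DMSO can already dampen LPS responses. At 5% for 25 hours I would expect strong suppression and toxicity, and at 10% most of the microglia will probably die. TNF-α release takes hours, and nitrite accumulates later still, after iNOS induction, whereas solvent injury starts during the pretreatment. Dead or disabled cells would leave all three readouts near baseline, and spinning the medium removes the evidence. Capsaicin can be anti-inflammatory at tens of micromolar, but there would be little response left for it to inhibit.

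So the likeliest reason the curves overlap is that both are DMSO dose curves. They would not show that nitration preserves activity, and I wouldn't choose a pathway from them. Make 100 mM stocks if solubility allows, hold DMSO at 0.1% in every well, and include LPS plus vehicle. Measure viability alongside, since 100 µM capsaicinoid may itself be toxic. One plate of LPS with 1%, 5% and 10% DMSO alone would show how much the solvent explains. If suppression survives in healthy cells at matched low vehicle, look next at NF-κB, through IκBα loss and p65 translocation roughly 15 to 60 minutes after LPS.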